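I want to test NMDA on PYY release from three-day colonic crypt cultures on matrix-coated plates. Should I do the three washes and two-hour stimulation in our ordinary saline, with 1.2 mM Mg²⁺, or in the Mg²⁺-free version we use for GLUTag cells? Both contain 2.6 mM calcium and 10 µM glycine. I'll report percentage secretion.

A missing co-agonist would be most people's worry, but both buffers supply glycine.

I'd look at the repeated liquid changes over cells that merely cling to a surface. Such cells can leave unnoticed, so you measure only the remainder. Macrophages lining embryonic brain cavities come away during section preparation and staining, and their density reads low. For you, crypts lost in washes would cut the signal, while those lost during stimulation would shrink the lysate and could mimic increased release.

Choose the ordinary saline. On limited evidence, established crypts can detach rapidly without Mg²⁺, probably through weakened integrin binding, and neither calcium nor GLUTag tolerance assures their safety. Reduce it only if spare wells, counted before and after the full procedure, retain crypts and secrete as they do at 1.2 mM. Meanwhile, the channels remain largely blocked, so a negative result won't exclude receptors.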